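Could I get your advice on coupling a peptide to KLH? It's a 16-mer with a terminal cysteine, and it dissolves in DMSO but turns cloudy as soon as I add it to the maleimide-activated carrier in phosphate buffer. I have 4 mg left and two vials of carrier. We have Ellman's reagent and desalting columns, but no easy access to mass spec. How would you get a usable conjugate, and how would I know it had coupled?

Most likely the peptide is precipitating as the DMSO is diluted, so I'd couple with more cosolvent and add it slowly. KLH conjugates also often turn cloudy and still immunize well, so keep what you've already made.

First, add about 0.1 mg of peptide to buffer without carrier. Clouding there points to peptide solubility, while a clear solution suggests it's the conjugate that precipitates. Try small amounts in 20 to 30% DMSO and, if that fails, 6 M guanidine hydrochloride at about pH 7. Check the peptide with Ellman's too, since DMSO oxidizes cysteine to a disulfide that won't couple. If the thiol is low, use fresh powder or immobilized TCEP.

Then use one vial, keeping the other in reserve:

- Dissolve 1 to 2 mg of peptide immediately before use, for a typical 2 mg vial of carrier.
- Reconstitute the carrier at the last moment in phosphate with EDTA, at pH 6.8 to 7.2, with no reducing agents.
- Bring it gradually to the solvent conditions that worked, keeping final DMSO at or below about 30%, and add the peptide dropwise with gentle mixing.
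- React for two hours at room temperature.
- Desalt into PBS if it's clear. If it's cloudy, dialyze and keep the whole suspension, because a column or filter will trap your conjugate.

To confirm coupling, run Ellman's at pH 8 and 412 nm on samples from the start and end, before cleanup. Include a carrier blank and a peptide-only control in the same solvent, and spin out any haze before reading. Substantial thiol loss beyond that control indicates coupling, and the difference estimates loading. It needn't reach zero when peptide is in excess. If the control also drops sharply, oxidation or precipitation is confounding the result.

If it still won't couple, reorder the peptide with two or three added lysines or a short PEG spacer. Screen the eventual sera against free peptide or a BSA conjugate made with a different linker.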